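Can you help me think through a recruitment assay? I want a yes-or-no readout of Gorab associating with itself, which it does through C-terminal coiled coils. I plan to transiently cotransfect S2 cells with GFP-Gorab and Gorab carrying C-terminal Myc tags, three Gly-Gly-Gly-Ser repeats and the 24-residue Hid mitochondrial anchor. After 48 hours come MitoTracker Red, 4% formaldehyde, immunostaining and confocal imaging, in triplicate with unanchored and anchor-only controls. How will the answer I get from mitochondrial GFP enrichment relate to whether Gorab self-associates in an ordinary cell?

A tail anchor inserts into the outer mitochondrial membrane after translation and leaves everything upstream of it in the cytosol. Your bait will therefore fold in its usual environment and be displayed where GFP-Gorab can reach it. GFP-Gorab has no mitochondrial targeting signal, so it should accumulate there only if something holds it.

Since the coiled coils and the anchor are both at the C-terminal end, I would consider whether tethering could prevent pairing and give a false negative. That would require the coils to be pressed against the membrane or held rigidly. Here the Myc tags and twelve flexible linker residues provide a few nanometres of slack, roughly, and coiled coils can pair even right beside a membrane, as those of tail-anchored SNAREs do. Some bait will pair with other bait, but with both forms made together, mixed complexes should form too, which is enough for a yes-or-no readout.

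I would therefore expect your assay to agree with Gorab's ordinary behaviour and say yes. In cotransfected cells, GFP should outline the MitoTracker-positive, Myc-positive mitochondria, possibly with some remaining at the Golgi. With unanchored bait or the anchor alone, it should keep its usual, mainly Golgi distribution. That contrast across your three replicates is good evidence that Gorab associates with itself in cells, although it doesn't measure what fraction is paired at native levels. The design suits your question as it stands.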